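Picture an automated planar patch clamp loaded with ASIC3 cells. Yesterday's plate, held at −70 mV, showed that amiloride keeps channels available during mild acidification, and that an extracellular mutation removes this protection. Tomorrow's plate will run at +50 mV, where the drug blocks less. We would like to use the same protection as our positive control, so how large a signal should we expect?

Measure the protection again at +50 mV, running steady-state desensitization curves with and without amiloride at both voltages. Expect the midpoint shift to shrink to roughly 0.1 pH units, which makes a poor positive control. Positive voltage drives this cation from the pore, apparently relieving block and protection together. Slowed desensitization and enhanced activation by mild acid persist, so check every readout across voltage separately. And the mutant? It may have disrupted desensitization while leaving binding intact. Inspect its drug-free curve before concluding that protection arises outside the membrane field.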